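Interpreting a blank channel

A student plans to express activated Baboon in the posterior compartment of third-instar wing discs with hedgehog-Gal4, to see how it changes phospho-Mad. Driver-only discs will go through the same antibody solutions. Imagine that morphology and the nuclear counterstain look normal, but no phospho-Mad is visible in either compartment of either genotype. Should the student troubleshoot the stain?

The stain is the right place to look. Missing phospho-Mad can be a real result with this transgene, since overexpressed activated Baboon removes the normal BMP gradient in the wing pouch. That loss, however, follows the expression domain. With a posterior driver, anterior signal would remain, and driver-only discs would keep their full pattern.

Here the driver-only discs are blank as well. They contain no activated receptor, and healthy discs of this age have a prominent phospho-Mad gradient. Detection has therefore failed, and the batch says nothing about Baboon.

Proceed as for any failed immunostain. Confirm that the laser and filters suit the fluorophore and that the secondary antibody recognizes the primary's host species. Prepare fresh fixative, shorten the delay between dissection and fixation to preserve the phospho-epitope, and use a primary aliquot known to work. No additional genotypes are needed for this diagnosis. The student should recover the normal gradient in control discs and then restain both genotypes together.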